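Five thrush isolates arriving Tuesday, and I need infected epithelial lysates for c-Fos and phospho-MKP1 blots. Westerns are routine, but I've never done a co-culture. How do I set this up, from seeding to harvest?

I'd infect confluent TR146 oral epithelial cells at an MOI of 10 and harvest at two hours, which usually captures both c-Fos and phospho-MKP1. Work at containment level 2, and start expanding the cells now in DMEM/F12 with 10 to 15% FBS and no antifungals.

- On Tuesday, streak the isolates and SC5314, your positive control, on YPD agar. Grow at 30°C for one to two days.
- On Wednesday, seed about 5 × 10^5 cells per well in six-well plates, aiming for confluence by Thursday evening. Include a mock well and a spare for counting.
- On Thursday, switch to serum-free medium overnight, because serum induces c-Fos. Put one colony of each strain into 5 mL YPD and shake overnight at 30°C and 200 rpm to keep them as yeast.
- On Friday, wash the yeast twice in PBS, vortex, and count a 1:100 dilution on a haemocytometer. Count the spare well, then add ten yeast per cell, typically about 10^7 in 50 to 100 µL. Give the mock PBS and incubate at 37°C in 5% CO2. Plate diluted inocula to confirm doses.
- At two hours, photograph the wells, put them on ice and rinse with cold PBS. Scrape into 120 µL RIPA with protease and phosphatase inhibitors, leave on ice for 30 minutes, and spin cold at full speed for 10 minutes. The fungi stay largely intact and pellet out. Store supernatants at minus 80°C.

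Add the yeast straight into the existing medium, since even a medium change can raise background, and stagger infections so each well gets the same time.

Load 15 to 20 µg, with a loading control that won't detect yeast, such as human alpha-actinin. Clinical isolates often filament less than SC5314, and both signals depend on hyphae, so check weak lanes against your photographs and add a four-hour harvest for slow starters. If they still stay as yeast, try starving and infecting in serum-free RPMI 1640 with its own mock, since vaginal isolates often filament better in it than in DMEM, though oral ones may differ. Aim for three independent runs, and freeze each isolate in 20% glycerol from the first culture.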